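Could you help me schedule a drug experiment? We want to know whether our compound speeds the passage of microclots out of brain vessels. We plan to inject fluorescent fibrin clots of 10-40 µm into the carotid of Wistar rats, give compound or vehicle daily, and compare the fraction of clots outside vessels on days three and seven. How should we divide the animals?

Both groups could leave you nothing to score. In these rats, such clots are undetectable within a day despite successful injection, and disappearance does not prove extravasation. Test the compound with 15-25 µm polystyrene beads, dividing each group across days one, three and seven. Expect about half the control beads to be leaving or outside vessels by day seven, a proportion that applies only to beads. For fibrin, co-inject a few differently coloured beads to verify delivery. Sample those rats at about one hour, and book later times only if a pilot at 1 and 24 hours shows your clots persisting.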